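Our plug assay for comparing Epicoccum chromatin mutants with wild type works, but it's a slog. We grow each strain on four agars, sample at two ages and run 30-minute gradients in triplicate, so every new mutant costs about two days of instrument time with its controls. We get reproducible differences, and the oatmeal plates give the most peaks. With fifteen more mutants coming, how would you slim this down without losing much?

I'd screen on two contrasting agars at a single age, keeping three biological replicates. That cuts 24 runs per strain to six.

1. Use your existing data to pick the age and pair of agars that recover the most mutant differences, keeping oatmeal only if it qualifies. Chromatin mutants can switch on clusters where the wild type makes little, so peak count alone can mislead. A productive medium can also mask losses, as with LaeA in Aspergillus niger, so check whether that happens in your Epicoccum.
2. Grow mutants in batches of five with shared wild-type controls and medium blanks, and randomize injections.
3. Inject each extract once, checking drift with a pooled sample every ten runs.
4. Try a 15-minute gradient on old extracts, adopting it if the known differences survive.

Even with your current gradient, all fifteen should take about three to four instrument days. Freeze plugs from the second age, and reserve the full panel for interesting or unexpectedly silent mutants.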